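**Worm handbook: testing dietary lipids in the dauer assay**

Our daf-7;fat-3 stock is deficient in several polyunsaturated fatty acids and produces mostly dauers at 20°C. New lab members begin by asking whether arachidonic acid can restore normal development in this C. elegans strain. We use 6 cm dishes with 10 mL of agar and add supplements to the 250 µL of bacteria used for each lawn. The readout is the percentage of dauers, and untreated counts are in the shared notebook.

The usual approach is to take the free fatty acid off the shelf, but it can give a false negative when added at seeding. The methyl ester can rescue at the same concentration, so the first step matters most.

1. **Order high-purity methyl arachidonate.** It is thought to cross membranes more easily, although that has not been shown. Do not substitute the sodium salt, which turns into the same species as the acid in buffer and may also fail.
2. **Dissolve it at 31.9 mg/mL in ethanol.** This makes a convenient 100 mM stock. Freeze it under inert gas to limit oxidation.
3. **Calculate 50 µM over the agar.** Multiply the target by the agar volume and divide by the stock concentration, which gives 5 µL per dish. Basing the dose on our lawn would supply fortyfold too little.
4. **Mix the stock into the bacteria and seed at once.** Give vehicle dishes 5 µL of ethanol to account for solvent effects.
5. **Keep cholesterol at 13 µM.** A tenfold excess gives some rescue on its own.
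6. **Prepare comparison dishes.** Use 90 nM Δ7-dafachronic acid to show that rescue is possible, 50 µM free acid to check the effect of form, and 50 µM 2-arachidonoylglycerol (2-AG) or anandamide to test downstream products.
7. **Add 80–100 eggs or L1s and score after 72 hours at 20°C.** Count every animal, because rescue may be partial.
8. **Verify uptake before recording a negative.** Look for 2-AG and anandamide in washed worms by LC-MS/MS. Because feeding restores these products, rescue does not identify the active molecule. The non-hydrolysable analogue noladin ether helps show whether 2-AG acts directly or merely delivers arachidonate.

The evidence for preferring methyl arachidonate is limited to one dose and background, so titrate for other uses. Growing bacteria on agar cast with fatty acid salts and detergent remains a separate, valid method.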